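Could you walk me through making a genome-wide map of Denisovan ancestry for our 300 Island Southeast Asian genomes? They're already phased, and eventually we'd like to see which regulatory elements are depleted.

I'd use hmmix to find archaic segments, then classify them as Denisovan or Neanderthal. It doesn't need an archaic reference for detection, which helps because the Denisovans who contributed to your populations were quite diverged from the sequenced Altai individual.

Start with your genomes, an outgroup of sub-Saharan Africans from 1000 Genomes, and the high-coverage Denisovan and Neanderthal genomes, all on one build. Apply a strict callability mask, infer ancestral alleles, and estimate local mutation rates from the outgroup. Check that phasing didn't discard rare variants, since they carry much of the signal. Then train and decode each person in haploid mode with the default 1 kb windows, switching to diploid mode if phasing looks poor. Try one chromosome first.

Keep segments with a mean posterior above about 0.8 for your catalog. Label them Denisovan when they share clearly more derived alleles with the Denisovan than with any Neanderthal, and leave the rest as Neanderthal or ambiguous. The map is the fraction of haplotypes carrying Denisovan ancestry at each callable position. Totals should broadly track Papuan-related ancestry, with Philippine Negrito groups running higher than that predicts, and a few Europeans make a good negative control. Sprime is a useful cross-check and helps distinguish Denisovan source populations, while IBDmix is worth adding if you're worried about archaic ancestry in the outgroup.

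Build a map from at least one of those too, and correlate it with your hmmix map at scales from 50 kb to 10 Mb. For ancestry this old and rare, callers may agree well only over several megabases, far larger than a regulatory element, and averaging 300 genomes won't recover short tracts missed in every carrier.

Save the raw posteriors for the depletion analysis. Confident calls favor long tracts in low recombination regions, and conserved elements have fewer informative variants, so uneven detection can mimic or hide depletion. Test classes of elements, such as ENCODE promoters and enhancers, against control regions matched for recombination, background selection, callability and distance to coding sequence, using a block jackknife of about 5 Mb. Trust only depletion that holds across callers and with both posteriors and thresholded calls. Since callers can share biases, run neutral simulations through the whole pipeline to see how much apparent depletion it creates.

Expect useful answers for classes rather than single elements, because with 300 genomes many stretches will lack Denisovan ancestry by chance.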